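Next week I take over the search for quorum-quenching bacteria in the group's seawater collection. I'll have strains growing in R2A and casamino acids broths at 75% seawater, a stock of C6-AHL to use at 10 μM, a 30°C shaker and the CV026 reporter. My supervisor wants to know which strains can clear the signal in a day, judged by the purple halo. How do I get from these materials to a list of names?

A rushed list would credit the bacteria with something the broth can do alone. If I simply dosed the cultures and came back a day later, I could see no halos anywhere, because these two media can knock out the CV026 response without a single cell present. I'd have no way to pick out the strains that really work.

Perhaps the broths are alkaline enough to inactivate AHL, or perhaps they hold back the reporter's growth or color. Neither idea has been tested. Getting rid of the broth covers both, and assaying cells in buffer has yielded real degraders.

First, I'll give each strain 24 hours in the medium it likes. Then I'll centrifuge, remove the liquid, and resuspend the pellet in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL. From the same mix I'll fill a tube that gets no cells. Everything will shake together overnight at 30°C. In the morning I'll spin the tubes, put the supernatants on CV026, and wait for the color.

The no-cell tube gets read first. A strong halo there tells me that signal survived the night and the reporter can respond, so I can score the rest. Anything less sends me back to check the AHL stock, PBS and CV026 before another attempt.

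If my supervisor wants to see why the extra spin is needed, I can hold 10 μM C6-AHL in sterile broth and in PBS for 24 hours at 30°C and compare replicate wells. A strong halo from PBS alone would show that our broth interferes, without telling us how.

I mustn't label the remaining strains incapable, since I'll be discarding any enzyme they released while growing. The names I hand over for confirmation will be those that lose the halo in PBS beside a strong control. I'll make up the buffer on Monday.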